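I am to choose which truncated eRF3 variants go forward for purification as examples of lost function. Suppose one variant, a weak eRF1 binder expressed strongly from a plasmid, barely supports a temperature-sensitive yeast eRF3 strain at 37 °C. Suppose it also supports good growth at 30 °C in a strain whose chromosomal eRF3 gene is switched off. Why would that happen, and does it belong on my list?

I know that weak binders can look worse in a temperature-sensitive host than after depletion, although the evidence is thin and comes from one truncated eRF3. I don't know why. Heat-inactivated protein might linger and hold on to scarce eRF1. My variant might instead fail in the heat. These plates could not separate the two, because host and temperature both change. Labs also get differing results, so I need my own comparison.

I'll spot both hosts at 37 °C, with the variant, wild type, empty vector and a partly defective variant that binds normally. I'll repeat the depleted set at 30 °C and blot to confirm that resident eRF3 is gone. If only the weak binder recovers at 37 °C, I can test competition by adding back the temperature-sensitive protein.

Were the protein to self-assemble, I would also revisit the good growers, since resident subunits can conceal defects.

If the variant works only when cooler, I'll record it as heat-sensitive. If it works at 37 °C without resident eRF3, it comes off my list.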